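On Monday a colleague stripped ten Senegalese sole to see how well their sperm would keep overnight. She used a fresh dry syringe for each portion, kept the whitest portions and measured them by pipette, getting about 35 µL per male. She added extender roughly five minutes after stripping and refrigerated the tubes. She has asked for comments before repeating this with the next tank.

The five-minute wait is what most needs changing. Even white sole milt usually carries urine, which apparently activates sperm early, so her samples were probably losing motility and storage life before reaching the fridge. Sorting also threw away usable cells. Next time she should start with 140 µL of modified Leibovitz extender at the syringe tip and draw every drop into it, urine included, mixing gently. She can then subtract the preload to find the yield, bring the extender to four times that yield and chill the sample.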